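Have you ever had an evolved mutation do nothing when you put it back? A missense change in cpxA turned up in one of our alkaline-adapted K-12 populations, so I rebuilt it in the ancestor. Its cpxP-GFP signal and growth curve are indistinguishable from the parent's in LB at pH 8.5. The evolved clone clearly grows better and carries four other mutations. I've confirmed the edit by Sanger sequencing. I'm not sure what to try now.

It's a common result, and my best bet is that the cpxA change either needs one of the other four mutations or hitchhiked with the real driver. The most informative next step is to restore wild-type cpxA in the evolved clone. If fitness drops, the allele matters in that background. If it doesn't, turn to the other four.

Your assay could also be missing a real effect. An advantage of a few percent per generation is plenty for selection but is usually invisible in growth curves. Compete the rebuilt strain against a neutrally marked ancestor, starting at 1:1, for three to five transfers under the exact evolution conditions. Use about six replicates with a marker swap, and compete the evolved clone against its revertant too. Check the final pH, since growth shifts poorly buffered LB considerably. If your original regime allows it, 100 mM TAPS works well at pH 8.5.

The unchanged reporter doesn't settle things either, because alkaline pH already induces Cpx and could hide a raised basal activity. Compare the parent, rebuilt strain and evolved clone at pH 7, 8 and 8.5 in exponential phase, with NlpE overexpression as a positive control. That is the quickest experiment, and you can run it while making the revertant. A weakened kinase may also still drive a full reporter response, so if the allele affects fitness but GFP stays normal, compare initial autophosphorylation rates of purified mutant and wild-type CpxA before calling its activity unchanged.

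Meanwhile, look at your frozen populations and any parallel lines. Independent cpxA or cpxR hits would argue strongly for selection, and the order in which the mutations arose can suggest a partner. If reversion costs fitness, add the earlier mutations to your rebuilt strain one at a time. If it costs nothing, revert the others individually, starting with any gene hit in several populations. P1 transduction with a nearby Keio marker is convenient, provided you include a marker-only control.

Before building many strains, recheck the evolved genome for IS insertions and amplifications. Basic variant calling often misses them, so the driver may not be among your five.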